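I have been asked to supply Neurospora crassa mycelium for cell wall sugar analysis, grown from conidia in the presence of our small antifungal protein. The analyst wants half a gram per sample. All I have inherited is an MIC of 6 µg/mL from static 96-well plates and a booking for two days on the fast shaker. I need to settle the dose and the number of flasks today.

A quick choice of MIC/10 could leave me with empty flasks. In strongly shaken cultures dosed at inoculation, even MIC/60 can stop growth, and half that can cost about 95% of the biomass, despite richer broth and more conidia. Evidence for this is narrow, so I will check my own system. I will pilot twofold steps from MIC/16 to about MIC/1,000, plus an untreated control, under the exact harvest conditions, and let the weights set the dose and flask count. Briefly treating pregrown mycelium would serve only if we wanted the acute response.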